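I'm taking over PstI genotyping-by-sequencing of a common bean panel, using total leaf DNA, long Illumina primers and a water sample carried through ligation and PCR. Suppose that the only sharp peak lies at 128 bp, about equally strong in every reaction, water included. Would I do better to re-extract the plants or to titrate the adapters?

My instinct says adapter dimer, but naming a peak from its mobility is risky, since products of quite different ancestry can run together. These very libraries offer an example. Their dimer-like product near 90 bp is probably mitochondrial, apparently made by partial primer annealing, and calls for Triton X-100 depletion of organelle DNA plus two-step PCR with annealing at 72°C.

For that to be my problem, the peak would have to depend on plant DNA. This one would be just as strong without any, and it falls within the 125 to 130 bp expected of amplified adapter dimer. Length and template dependence agree, so the ordinary diagnosis holds, and fresh extractions couldn't cure it.

I'll keep the DNA and titrate the adapters downward, choosing a level that preserves the broad library, then gel-select 200 to 500 bp as usual.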